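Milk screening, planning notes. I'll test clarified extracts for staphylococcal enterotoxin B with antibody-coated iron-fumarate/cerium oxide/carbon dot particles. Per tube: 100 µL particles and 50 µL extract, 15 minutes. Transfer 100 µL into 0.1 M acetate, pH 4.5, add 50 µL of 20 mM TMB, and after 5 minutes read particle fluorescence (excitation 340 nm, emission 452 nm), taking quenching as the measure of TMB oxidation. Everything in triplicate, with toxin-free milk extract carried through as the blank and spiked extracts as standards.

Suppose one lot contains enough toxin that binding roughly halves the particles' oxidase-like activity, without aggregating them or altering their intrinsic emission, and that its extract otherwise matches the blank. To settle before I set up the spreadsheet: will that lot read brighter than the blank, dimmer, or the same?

The direction follows from what removes the light. The particles use dissolved oxygen to oxidise TMB, and the blue product absorbs near 370 nm as well as 652 nm, so it intercepts some of the 340 nm excitation. Any further oxidation to the yellow diimine adds absorption near 450 nm, on top of the emission. Whether the dimming comes from these inner-filter effects or from quenching at the particle surface, more product means less fluorescence. Halving the activity leaves less product after five minutes.

Unoxidised TMB could also dim the particles, since it is plentiful and the tail of its ultraviolet absorption may reach the excitation wavelength. However, every tube receives the same amount, so this is largely a shared attenuation. To erase or reverse the difference, the substrate would have to quench at least as strongly as the product made from it. That is implausible when TMB absorbs mainly near 285 nm and its products overlap the working wavelengths far more strongly.

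The difference could also vanish if both tubes exhausted their reactants or became completely quenched before reading. Each receives 1 µmol of TMB, and only a small fraction needs to react to give a strong colour, so a five-minute reaction is unlikely to reach a plateau at both full and half activity. The spiked standards would reveal any such flattening. Matrix differences, aggregation and changes in intrinsic emission are excluded by the stated conditions.

The contaminated lot will read brighter than the toxin-free blank, though still dimmer than particles with no TMB oxidation. The spreadsheet should treat sample minus blank fluorescence as a positive signal that rises with toxin, and convert it using the spiked-extract curve. Half the activity need not give twice the fluorescence, because quenching is not linear in product concentration.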